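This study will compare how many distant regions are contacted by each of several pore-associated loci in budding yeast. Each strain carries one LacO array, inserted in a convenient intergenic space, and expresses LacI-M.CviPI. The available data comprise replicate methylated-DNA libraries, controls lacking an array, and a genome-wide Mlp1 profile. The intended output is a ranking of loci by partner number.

Before ranking, we will record each array's distance to its nearest Mlp1 peak, upstream or downstream. Only loci assayed at similar distances within 6–9 kb will be ranked together. Arrays within about 3 kb can undercount distant partners tenfold despite normal local methylation, probably through restricted motion, so a raw ranking could reflect insertion position. Their low counts will be marked inconclusive, and arrays closer than 6 kb will be rebuilt at 7–9 kb. Because evidence for that window is limited, we will report original and replacement counts side by side.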